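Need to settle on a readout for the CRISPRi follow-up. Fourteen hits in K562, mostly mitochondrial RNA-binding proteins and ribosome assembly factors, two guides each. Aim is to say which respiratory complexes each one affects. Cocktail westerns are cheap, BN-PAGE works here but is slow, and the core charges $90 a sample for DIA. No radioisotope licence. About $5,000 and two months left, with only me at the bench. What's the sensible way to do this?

I'd go straight to whole-cell DIA. It covers many subunits of all five complexes plus the mitoribosome, whereas a cocktail western rests each call on one protein.

1. In weeks 1 to 3, grow all 28 knockdowns and six non-targeting cultures with 50 µg/mL uridine and 1 mM pyruvate, so that severely affected cells aren't lost. Confirm knockdown by qPCR and harvest 8 to 10 days after transduction, once existing complexes have diluted out. Freeze spare pellets for everything below.

2. Run a quick cocktail western on a few strong hits to check that the defect has developed. Don't boil the samples.

3. Submit all 34 as one randomised batch ($3,060), typically a million PBS-washed cells each. Book the slot now, since the queue is your main risk.

4. Score the median subunit change for each complex using MitoCarta annotations, and require both guides to agree. General translation defects should lower I and IV most and relatively spare II.

5. Spend the remainder on repeating discordant hits and on BN-PAGE for the best three or four, since abundance alone doesn't establish assembly. Prioritise apparently complex-specific hits, because a mild general defect can look selective.

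If the core can't return data by week 6, run cocktail westerns on everything in triplicate and use those to choose samples for BN-PAGE. The cocktail's complex IV marker, MT-CO2, can stay normal despite complex IV deficiency in fibroblasts with mitoribosome defects. That may not hold in K562, but check COX4 on a separate membrane and in-gel activity before calling complex IV spared.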